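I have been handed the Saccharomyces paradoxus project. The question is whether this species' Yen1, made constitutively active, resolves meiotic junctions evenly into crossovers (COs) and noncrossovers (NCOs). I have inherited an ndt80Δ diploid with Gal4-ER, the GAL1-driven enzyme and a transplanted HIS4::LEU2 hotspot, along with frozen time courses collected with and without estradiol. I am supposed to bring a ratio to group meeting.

My first thought is to subtract one time course from the other, but that assumes the background is the same in both. In S. cerevisiae, ndt80Δ cells keep making breaks and NCOs. Active Yen1 probably cuts the young intermediates, displacing NCOs that the control still makes. I could undercount its NCOs so badly that an even split looks like almost pure crossing over. That mechanism is inferred, and I do not know how this species behaves, so I will check whether NCOs keep rising in the uninduced samples.

If they do, I need a pool of junctions with nothing new flowing in. Removing Sgs1 throughout meiosis is no shortcut, because normal CO-designated junctions need it to form efficiently. I will add REC104-FRB, RPL13A-FKBP12, fpr1Δ and the equivalent of tor1-1, so that rapamycin can stop breakage when I choose.

Timing needs a pilot. I will stain Zip1 to find when 80–85% of cells are fully synapsed, then measure how quickly breaks fade and products level off after rapamycin. Seven hours and one further hour are only starting guesses here.

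On the day, I will split the synapsed culture between 1 µg/mL rapamycin and vehicle. After the wait, I will sample each, split again between 4 µM β-estradiol and vehicle, and collect for four hours. Psoralen-crosslinked DNA cut with XhoI will give me junctions, and XhoI plus NgoMIV will give products as percentages of lane signal.

The rapamycin-only flask decides whether I can trust the run. If its junctions, COs or NCOs still climb, I must check depletion and induce later. I also want two-dimensional gels showing mostly interhomolog double junctions that vanish as products appear, and Cdc5 induction as a CO-biased control.

From the flask given both drugs, I will calculate (final CO − CO at induction) / (final NCO − NCO at induction). Duplicates at one hotspot will let me distinguish strong bias from roughly 1:1, but nothing finer.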